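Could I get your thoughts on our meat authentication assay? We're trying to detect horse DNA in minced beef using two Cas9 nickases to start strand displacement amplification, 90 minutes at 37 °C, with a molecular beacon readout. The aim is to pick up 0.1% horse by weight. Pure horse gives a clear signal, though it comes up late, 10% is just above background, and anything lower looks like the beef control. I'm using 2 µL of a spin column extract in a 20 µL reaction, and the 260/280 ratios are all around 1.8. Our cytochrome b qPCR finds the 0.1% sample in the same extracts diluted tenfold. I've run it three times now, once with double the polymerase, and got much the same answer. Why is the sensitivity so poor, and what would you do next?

Most likely initiation is inefficient or amplification is barely exponential, since even pure horse is late. Doubling the polymerase changed nothing, which points to the guides or primers. Beef DNA competition and inhibition come next, as your qPCR only tested diluted extract.

First check that each primer extends past the displaced flap towards the other site, and lengthen this 3′ overhang until its own Tm exceeds 50 °C. The opposite Cas9 seems to block the polymerase, so first-round strands can pair only with the other primer's overhang.

Then run a horse DNA dilution series in water, neat beef extract and tenfold diluted extract. If water is also poor, check each guide's nicking and screen three guide pairs. Target mitochondrial DNA for its copy number, and try 2 to 8 µM gp32. If only neat extract hurts, repurify it. Recovery indicates inhibitors, while no change suggests competition, so load less DNA or more RNP.

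You need a hundredfold gain, so if one round doesn't reach 1%, I'd switch to RPA or keep the qPCR.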